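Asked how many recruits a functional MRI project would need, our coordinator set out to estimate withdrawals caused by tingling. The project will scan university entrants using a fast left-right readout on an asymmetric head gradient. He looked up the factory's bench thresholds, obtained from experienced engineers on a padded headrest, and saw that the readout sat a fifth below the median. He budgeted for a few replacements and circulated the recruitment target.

This budget depends on a median that may not apply to these participants. Where left-right switching stimulates the face, its threshold is unusually sensitive to both youth and insertion depth. A head lying one centimeter deeper than at the factory might lose around 20 mT/m of tolerance. Overall, the median could fall by over a third, putting the readout above it. Most recruits would then feel the scan, however well the other axes match their specifications.

Those magnitudes have not been established across coils, so he needs a pilot. He should enroll 20–30 people of entrant age, use the project's RF coil at its deepest practical placement, and verify glabella offset from isocenter by imaging. The operator should increase left-right amplitude to first sensation at several rise times, repeating 2 and 4 cm footward.

A logistic fit on amplitude, rise time, age and offset, with nonresponders included, then predicts the fraction who will feel the readout. Feeling it does not necessarily mean withdrawing. If the fraction is high, he should soften the readout or position heads slightly footward before budgeting, although image quality becomes limiting past about 2 cm.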